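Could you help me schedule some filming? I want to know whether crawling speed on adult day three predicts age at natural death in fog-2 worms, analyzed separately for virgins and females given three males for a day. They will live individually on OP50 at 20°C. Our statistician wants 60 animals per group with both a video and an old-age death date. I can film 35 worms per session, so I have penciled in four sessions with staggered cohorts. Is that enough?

Book nine sessions. You must film before you know which females will die of old age, and only about 40–45% may do so. Four sessions would give you roughly 30 complete records per group.

Among virgins, expect vulval rupture to take half or more. Wandering up the wall and drying out accounts for only around 1%. A day with males almost removes the rupture risk, but leaves sperm available as the egg-laying system declines, so about half of those mothers succumb to larvae hatching inside them.

Divide your target by retention: 60 / 0.40 means filming 150 per group, or 300 altogether. Set up spare crosses so that all 150 in the mated group have produced offspring.

Before confirming the booking, define rupture and follow a pilot batch for its whole life, noting when and why each animal is lost. Experience in other labs is mixed, so use your own fractions.

Finally, describe each correlation as applying to females that escaped rupture and hatching, and recalculate it with those events treated as deaths.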